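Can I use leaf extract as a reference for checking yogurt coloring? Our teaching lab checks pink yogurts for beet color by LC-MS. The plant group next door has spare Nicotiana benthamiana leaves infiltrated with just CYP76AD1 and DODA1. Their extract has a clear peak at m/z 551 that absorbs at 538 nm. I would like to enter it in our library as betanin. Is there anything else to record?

That entry would probably be mislabeled, making real beet color fail your test. Without an added glucosyltransferase, expect those leaves to contain mainly gomphrenin I, likely because a host enzyme glucosylates betanidin at position 6 instead of betanin's position 5. Both compounds fit your mass and absorbance. The evidence is limited, so check your extract against betanin from beetroot and gomphrenin I from Gomphrena globosa flowers on a C18 gradient that resolves them. Match retention times, then spike each separately. Name the peak after whichever enlarges it without splitting it.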